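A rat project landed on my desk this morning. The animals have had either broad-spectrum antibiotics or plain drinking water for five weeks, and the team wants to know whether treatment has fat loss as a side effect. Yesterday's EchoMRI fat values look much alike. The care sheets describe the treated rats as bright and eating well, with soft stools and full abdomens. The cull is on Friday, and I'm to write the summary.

Full abdomens after antibiotics make me think of enlarged caeca. In germ-free mice, caecal contents seem to be scored partly and erratically as fat, so these treated rats could have lost fat without the scan showing it. That is an extrapolation from limited mouse evidence, and I'll need to check it here.

I can't rescue yesterday's numbers by correcting body weight, because the error would be in the fat reading itself. Nor would I trust a caecum-free rescan, given that the procedure can raise control readings.

So Friday's fat pads become the main endpoint. I'll weigh each rat and lift out and weigh its full caecum. A colleague who knows neither treatment nor caecal size will then collect and weigh interscapular brown, inguinal and visceral fat to set boundaries. I'll regress each depot on treatment and body mass minus caecum.

Then I'll graph scanned fat against total pad weight. An upward shift or extra scatter among treated rats would suggest interference. Until then, my summary will say that fat loss remains unresolved.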